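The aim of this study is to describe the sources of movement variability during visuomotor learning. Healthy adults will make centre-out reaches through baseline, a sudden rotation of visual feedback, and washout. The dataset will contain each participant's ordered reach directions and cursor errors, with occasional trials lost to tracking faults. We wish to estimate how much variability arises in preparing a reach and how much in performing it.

Our primary two-rate model will have execution variance σ², slow planning variance s², and fast planning variance s² + κ²x_f², where x_f is the fast state. Constant-noise models can reproduce mean learning equally well while understating fast planning variance severalfold and exaggerating execution variance.

Individual likelihoods will be maximized with a Kalman filter in which execution noise affects both observation and learning. The squared predicted fast state plus its variance will replace x_f². Lost trials will receive zero gain.

Since scaling has only modest support so far, we will also fit κ = 0 models with constant execution variance and with σ² + λ²(previous error)². AIC will be reported, but our principal diagnostic will be the time course of lag-one autocovariance. We will subtract individual noise-free trajectories, calculate autocovariance and variance in sliding 21-trial windows, average over participants, and treat simulations identically. Either changing noise source increases early variance, but planning deviations persist and increase autocovariance, whereas execution deviations trigger reversals and reduce it.

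If scaling is supported, we will report its parameters and trial-averaged fast planning variance, assessing precision and bias by simulation and refitting.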